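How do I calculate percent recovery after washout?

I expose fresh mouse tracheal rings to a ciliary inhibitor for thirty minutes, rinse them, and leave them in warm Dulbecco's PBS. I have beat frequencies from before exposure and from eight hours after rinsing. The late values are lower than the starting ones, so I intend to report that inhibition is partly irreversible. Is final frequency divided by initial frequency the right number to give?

**Best answer:** That ratio cannot establish lasting inhibition, because untreated cilia also slow down in glucose-free Dulbecco's PBS.

Repeat the experiment in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, from dissection onward, with rings held at 37–37.5 °C in air. Glucose prevents the decline, and beating lasts twelve hours without added calcium, magnesium or buffer. Supply calcium or buffer if the inhibitor's action requires extracellular calcium or a fixed pH.

You still need a different denominator. In this solution, frequency rises by something like a third over a long day, so a ring that returns to its starting value may remain inhibited. Give a second ring from each mouse vehicle and identical rinses, then report 100 × washed-out frequency / control frequency at the same hour.

Count beating cells and track beads too, because a handful of recovered cells can beat normally while transporting nothing. The solution is only lightly validated, so run an eight-hour pilot against L-15 with 10% fetal bovine serum and monitor pH.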